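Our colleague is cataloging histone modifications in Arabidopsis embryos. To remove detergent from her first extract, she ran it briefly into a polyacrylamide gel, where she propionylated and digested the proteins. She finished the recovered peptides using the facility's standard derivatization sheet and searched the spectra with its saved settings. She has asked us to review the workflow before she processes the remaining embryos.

An identification list like hers arises by matching spectra only to the peptide forms that the search permits. If the N-terminal phenyl isocyanate (PIC) label is fixed, peptides that missed it go unreported. That matters because the standard solution treatment, 1% PIC for 60 minutes, leaves appreciable unlabeled material after gel extraction. Faint marks may consequently drop out of her catalog.

She should search again with PIC (+119.0371 Da) variable and, for several strong peptides, express the labeled area as a fraction of both forms combined. This provides a baseline for comparison, although it is not a true chemical yield.

For the next preparation, she should avoid formic acid during extraction and buffer the peptides at pH 8.5. Each 10 µl then receives 3 µl of newly prepared 5% (v/v) PIC in acetonitrile, dispensed in a fume hood, and reacts for 90 minutes at 37 °C. Extending the old incubation alone may not suffice. Since these conditions have limited validation, she should first measure the benefit on spare seedling histones processed through a gel.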